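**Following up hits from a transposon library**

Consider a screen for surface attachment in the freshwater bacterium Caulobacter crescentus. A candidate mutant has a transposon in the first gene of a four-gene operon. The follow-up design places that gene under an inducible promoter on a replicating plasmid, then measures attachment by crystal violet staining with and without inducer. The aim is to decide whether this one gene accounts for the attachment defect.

A complemented strain can contain a restored protein that its plasmid does not encode. When an insertion silences later genes in an operon, which is called polarity, supplying the disrupted gene alone can bring back a downstream product. This is established for Cel48F with one cipC insertion and one plasmid in Clostridium cellulolyticum. Its frequency elsewhere is unknown, so a Caulobacter hit needs its own check.

An empty-vector strain cannot settle the matter, since it lacks both proteins. Nor can replication, because experience shows that every clone from separate transformations can be affected. Two explanations await testing: recombination between plasmid and chromosome could restart the operon, or the supplied protein could stabilise traces of a downstream one. The latter need not alter DNA or RNA, so measure protein.

1. Sample the wild-type, mutant, empty-vector and complemented cultures used for the attachment assay, including the induced ones.
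2. Immunoblot equal loads for downstream proteins, including supernatant for any that are secreted. Run dilutions of wild-type material to confirm that small amounts are visible. The complemented sample is the decisive one.
3. If attachment recovers while sensitive blots find all relevant downstream proteins only in the wild type, credit the supplied gene.
4. If a downstream protein returns, treat the rescue as confounded. This does not reveal the route or mean that the gene is uninvolved.
5. In that case, test an equally polar allele that retains the gene's relevant function. Normal attachment makes downstream loss alone an unlikely explanation and supports a role for the gene. This approach has been used, though never compared with the alternatives.
6. Lacking such an allele, try deleting the downstream genes from the mutant and complementing again. Failure leaves open that both the gene and its neighbours are needed. If attachment recovers, conclude that the gene works without them.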